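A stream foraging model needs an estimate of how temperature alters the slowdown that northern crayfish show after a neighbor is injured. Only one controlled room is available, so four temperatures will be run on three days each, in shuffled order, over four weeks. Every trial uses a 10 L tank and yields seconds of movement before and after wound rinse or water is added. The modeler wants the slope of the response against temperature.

Use a single pool from about three donors, frozen in daily portions and diluted after thawing. The reasons follow from what produces each score.

Define R = (after − before)/before. A day's mean R reflects temperature, cue strength and noise. If each day has its own donor, cue strength changes together with the room setting, and chance differences among donors can tilt the slope. Testing more animals that day cannot help, because they share the donor. A common pool makes the donor contribution constant.

That pool must last four weeks, and promptly frozen rinse stays active for approximately that long. Accordingly, chill three donors of mixed sex for ten minutes, avoid anesthetics, and kill them by midline splitting. Sever both claw palms and three abdominal joints, flushing each face with 10 mL of water. The yield is 3 donors × 5 cuts × 2 faces × 10 mL = 300 mL. Filter, combine, portion with spares, and freeze directly at −20°C.

The pool must also supply enough doses. Exposure equals donors per liter of working solution × dose volume ÷ tank volume. A hundredfold dilution, or one donor per 10 L, gives 0.1 × 0.020 ÷ 10 = 0.0002 donors per liter and still elicits alarm, but expect nothing at a thousandfold. Choosing tenfold for safety provides 3 L, or 150 doses of 20 mL, from a quarter of the twelve donors otherwise needed. Use each portion within about 3.5 hours of thawing, deliver it within about 5 cm of the animal, and discard the excess.

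R can reveal slowing only in active animals, so precede both five-minute observations with food odor and require 30 seconds or more of baseline movement.

Finally, the argument assumes stable potency. Evidence from different laboratories conflicts, and strong doses could conceal some decay. Include water controls daily, and check whether the difference between cue and water narrows on later days at the same temperature.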